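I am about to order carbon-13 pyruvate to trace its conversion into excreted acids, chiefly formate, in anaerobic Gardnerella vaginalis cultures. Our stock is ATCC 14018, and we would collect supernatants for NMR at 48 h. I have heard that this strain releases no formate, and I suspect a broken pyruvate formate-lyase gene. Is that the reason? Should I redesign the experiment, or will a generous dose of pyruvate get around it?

Redesign it. ATCC 14018 secretes no detectable formate in anaerobic broth, and extra pyruvate does not restore secretion. Your explanation is probably right: the gene is reported to carry a premature stop codon, though a fault elsewhere in the pathway has not been excluded. Whatever the cause, your labelling map would lack a product that G. vaginalis UPII 315-A does release.

Obtain UPII 315-A and run an unlabelled pilot before buying tracer. Grow three cultures anaerobically at 37°C for 48 h in the medium you will use for labelling, with the planned pyruvate concentration. Include cultures without the supplement, because pyruvate reduces growth in some Gardnerella isolates without increasing their formate. Read OD600, assay the supernatants for formate, and subtract the values from matching uninoculated media.

Any other isolate you want to trace can go into the same pilot. Accept it if both strains grow well and both release formate. Otherwise, spend the labelled pyruvate on UPII 315-A, and put that strain's name on the resulting map.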